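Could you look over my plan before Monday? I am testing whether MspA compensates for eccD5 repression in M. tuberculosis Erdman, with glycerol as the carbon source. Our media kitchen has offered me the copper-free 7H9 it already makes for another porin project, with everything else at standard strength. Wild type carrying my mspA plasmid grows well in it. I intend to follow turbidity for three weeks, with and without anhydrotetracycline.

Ask the kitchen to omit the zinc sulfate as well. The usual 3.5 µM or so can inhibit a porin-expressing eccD5 knockdown without any added copper, making you underestimate rescue. Iron can stay. Your wild type offers no assurance, because it tolerates metals that can slow the conditional strain even when unrepressed.

Run every strain, including empty-vector controls, in that broth with 0.5% glycerol and 0.01% tyloxapol, without albumin or Tween. As the evidence rests on a single strain, include separate zinc and copper add-backs at their 7H9 concentrations.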